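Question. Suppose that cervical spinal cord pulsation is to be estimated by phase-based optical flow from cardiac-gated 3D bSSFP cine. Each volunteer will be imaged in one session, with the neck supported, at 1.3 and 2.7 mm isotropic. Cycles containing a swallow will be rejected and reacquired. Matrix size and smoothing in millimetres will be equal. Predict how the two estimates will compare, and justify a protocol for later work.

Model answer. Swallowing is the obvious threat in the neck, but the affected cycles are discarded.

The important feature is that a boundary between two materials is sampled at different scales by an estimator that converts signal change into distance. Such an estimator divides a temporal change by a spatial gradient, so blur does not necessarily reduce its output. Signal variation within a mixed element may even add false movement.

The cord is narrow and surrounded by flowing cerebrospinal fluid, so many of its 2.7 mm voxels will contain both. A higher coarse estimate is therefore plausible, and could be misread as better sensitivity.

That prediction rests on the brain, where voxels larger than about 1.8 mm can exaggerate displacement from this method despite matched matrix and smoothing. Partial volume is the proposed, untested cause, and neither the direction nor the threshold is established for the cord. Each acquisition should therefore be repeated, to see whether the gap between resolutions exceeds scan-rescan variability, and amplitudes should be checked against time-integrated phase-contrast velocities. Until then, later work should use 1.3 mm throughout and should not treat coarse values as lower bounds.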